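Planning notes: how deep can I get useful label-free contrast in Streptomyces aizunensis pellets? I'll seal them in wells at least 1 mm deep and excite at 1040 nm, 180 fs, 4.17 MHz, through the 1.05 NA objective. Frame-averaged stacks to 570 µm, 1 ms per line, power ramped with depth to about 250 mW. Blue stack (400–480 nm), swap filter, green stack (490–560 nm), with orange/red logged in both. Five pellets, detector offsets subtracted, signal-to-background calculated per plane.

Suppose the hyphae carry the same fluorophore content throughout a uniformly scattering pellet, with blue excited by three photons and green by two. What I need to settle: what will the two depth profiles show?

Green comes second, so could the blue stack's roughly 60 nJ pulses have bleached the upper layers? Full power is used only at depth, when the beam near the surface is hundreds of micrometres wide. Nonlinear excitation per molecule there is tiny compared with that at the focus, so this shouldn't reshape the profiles.

Corrected for the power ramp, blue signal will fall faster, roughly as exp(−3z/ℓ) against exp(−2z/ℓ) for green, where ℓ is the excitation attenuation length. Contrast will go the other way. Green signal-to-background will decline as out-of-focus fluorescence builds, while three-photon confinement keeps blue background low. Blue should hold useful contrast deeper, until photon counts run out.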